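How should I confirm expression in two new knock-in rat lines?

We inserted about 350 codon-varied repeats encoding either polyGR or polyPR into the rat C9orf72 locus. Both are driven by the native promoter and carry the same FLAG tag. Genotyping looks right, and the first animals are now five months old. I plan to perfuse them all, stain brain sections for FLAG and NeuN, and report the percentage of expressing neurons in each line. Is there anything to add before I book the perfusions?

Best answer: Freeze unfixed tissue from some of those rats. Your polyGR sections may stain well while your polyPR sections look like wild type, even if both proteins are made. Long polyPR at native expression levels can escape both tag and PR antibodies. The familiar bright nuclei come from short, overexpressed repeats.

I would work in this order.

1. Measure RNA by quantitative RT-PCR, with one primer spanning an upstream exon junction and the other in FLAG. This product is common to both lines, skips the repeat and excludes the normal allele. Subtract the housekeeping Ct from the target Ct to get ΔCt, subtract the polyGR line's mean ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).

2. Homogenize frozen brain in RIPA buffer with 2% SDS. Sonicate, spin at 13,000g for 20 minutes at room temperature, and save the supernatant.

3. Test that lysate in sensitive PR and GR sandwich immunoassays, for example by electrochemiluminescence. Wild-type rats set the background, and the opposite line tests specificity. You cannot compare PR with GR amounts without calibration.

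4. Try FLAG and PR antibodies on a few sections. Include polyGR brain as the FLAG control and, if available, tissue with known PR aggregates. Both stains need enough accessible epitope after fixation, so they can fail together.

5. Count neurons only if staining exceeds wild-type background. Otherwise, show the blank images alongside the RNA and lysate data.

Positive lysate with blank sections means "expressed, localization unknown", and you should carry on phenotyping. Reporting zero expressing neurons would be wrong. If the lysate is negative too, check assay sensitivity and whether the repeat is intact.

This expectation rests on limited mouse evidence, with no established cause or staining fix. Your pilot will show whether rats behave the same way.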